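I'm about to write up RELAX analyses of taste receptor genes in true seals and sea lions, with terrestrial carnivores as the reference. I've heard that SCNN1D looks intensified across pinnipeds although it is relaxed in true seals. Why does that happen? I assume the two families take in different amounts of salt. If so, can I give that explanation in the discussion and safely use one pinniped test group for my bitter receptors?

You have the pattern right. SCNN1D is intensified in eared seals and relaxed in true seals, and together they read as intensified. The masking occurs because RELAX fits just one K to all test branches. Why the families differ biologically is still unexplained. Salt intake is a conjecture that these tests cannot confirm, so it gives you no grounds to exempt bitter receptors.

Your genes may well agree across families, but check each one. Using the existing alignments, test true seals and eared seals separately against identical terrestrial branches, with the other pinnipeds excluded from the reference. Adjust for the number of tests, then set each family's K beside the pooled value. Values below 1 indicate relaxation, and those above 1 indicate intensification. Show stops and frameshifts alongside, since K is an unreliable guide to gene loss.

Leave salt out of your conclusions. Report a pinniped-wide direction for receptors where the families agree, and replace it with two family results wherever they shift significantly in opposite directions.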